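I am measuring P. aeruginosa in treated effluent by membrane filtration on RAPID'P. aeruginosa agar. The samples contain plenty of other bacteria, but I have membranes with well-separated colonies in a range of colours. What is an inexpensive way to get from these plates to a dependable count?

Take blue, green, brown and mixed colonies as candidates. The usual blue-green rule fails in effluent, where most true colonies are brown-tinged and purely blue or green ones are mostly other bacteria. Restreak each directly on the same agar, up to eight per plate, for 21 ± 3 hours at 41.5 °C. Count those returning in a candidate colour. Growth on a membrane does not prove growth on the agar: about a quarter fail, yet almost all P. aeruginosa regrow. Evidence is limited, so check an early batch by MALDI-TOF.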